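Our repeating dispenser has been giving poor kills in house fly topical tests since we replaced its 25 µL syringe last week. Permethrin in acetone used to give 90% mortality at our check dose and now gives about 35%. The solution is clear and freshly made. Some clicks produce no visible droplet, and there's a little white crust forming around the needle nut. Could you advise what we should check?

Your new syringe is almost certainly leaking at the needle nut. The crust is probably permethrin left by escaping acetone, so the flies are being underdosed.

Wearing gloves, remove the needle and rinse the parts with acetone. Check that the PTFE ferrule is present, undamaged and correct for the needle, then reseat it and tighten the nut. Purge all air and confirm that the barrel and plunger are firmly clamped. If it still leaks, fit an acetone-compatible fixed-needle syringe.

Confirm that the replacement is also 25 µL, which gives 0.5 µL per click on a 50-step dispenser. Twenty clicks of water should then weigh about 10 mg. Rinse with acetone, prime with dosing solution until every click delivers, and rerun your check dose. Repeat any tests done since the swap.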